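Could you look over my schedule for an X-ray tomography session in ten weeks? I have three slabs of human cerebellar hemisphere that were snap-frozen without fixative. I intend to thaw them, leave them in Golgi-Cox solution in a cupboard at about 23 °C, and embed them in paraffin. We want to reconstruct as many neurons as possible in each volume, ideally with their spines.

Your schedule works, but replace the cupboard with an ice-water bath. At 23 °C, thawed tissue breaks itself down, probably faster than the stain can enter. Staining near freezing should give you several times as many neurons, with more spines.

Beforehand, make up mercuric chloride, potassium dichromate and potassium chromate at 1% each, working in a fume hood, and chill the mixture.

On day 0, soften the slabs only enough to cut them 3 mm thick, and submerge them promptly. Include a spare piece. Seal the jars, shield them from light and arrange an ice rota that covers weekends.

On days 1, 8, 15, 22 and 28, exchange the solution for a fresh, cold batch.

On day 30, embed the main slabs. Give the spare three days in 30% sucrose, then inspect 100 µm cryosections for spines and branching.

The outermost dendrites may remain unfilled, so try a warmer test piece if full reach matters. The spine benefit rests on limited light microscopy, so confirm separately that your scanner can resolve them.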